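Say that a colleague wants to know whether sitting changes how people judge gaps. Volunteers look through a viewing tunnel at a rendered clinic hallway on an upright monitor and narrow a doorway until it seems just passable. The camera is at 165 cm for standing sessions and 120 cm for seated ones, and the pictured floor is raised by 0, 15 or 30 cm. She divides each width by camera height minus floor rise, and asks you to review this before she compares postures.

Have each volunteer show where their eye level appears to be, in both postures and at all three floor heights. Her subtraction gives geometric eye height, which assumes that people place eye level at the vanishing point. In a screen scene viewed through a tunnel, they can place it well above or below that point. Perceived eye level also climbs with the floor, so a 30 cm rise need not remove 30 cm of experienced eye height. A difference between her ratios could therefore come from the divisor.

She should extend each session as follows.

1. When the width judgments are finished, leave the volunteer's posture, the tunnel and the monitor as they are. Fix the doorway at 90 cm.
2. Ask the volunteer to move a thin horizontal line to perceived eye level. Collect six to ten settings per condition, half starting at the top of the screen and half at the bottom, and average them. Present the scenes in random order, and include a blank screen to expose bias unrelated to the hallway.
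3. Measure h, the on-screen height of the mean setting above the doorway base for that floor height. Note the offset from the vanishing point separately.
4. Calculate subjective eye height as H = hD/d, where D is the simulated distance to the doorway and d is the distance from eye to screen.
5. Divide each judged width by H and also by geometric eye height, keeping everything in centimetres. Compare postures and floor heights within volunteers, with confidence intervals.

It has not been shown that people scale width to subjective eye height, so she should claim support for that only if its ratio is clearly the steadier one. If both ratios drift, she should examine other size cues in the hallway. Her posture comparison should present the two ratios side by side.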